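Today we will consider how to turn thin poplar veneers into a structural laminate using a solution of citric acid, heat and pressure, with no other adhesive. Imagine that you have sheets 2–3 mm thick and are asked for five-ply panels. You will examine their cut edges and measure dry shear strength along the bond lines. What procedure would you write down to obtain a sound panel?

Most of you would begin by coating both surfaces of each joint, as you would with many glues. Here, two equally treated faces delaminate severely. A treated face pressed against an untreated one bonds well, and that is the main thing to remember today.

The failure rests on a brief observation with no numbers attached, and its cause is unknown. Two full coats put acid on both sides, but they also double the amount. Either could be responsible, so don't count on two half coats, or on one extra-heavy coat. The following recipe works in either case, though it has not been shown to be the best.

First, spray one face of each of four sheets with 50% aqueous citric acid, at about 134 g of solution per square metre. Mark those faces and leave the fifth sheet alone. Second, dry the veneers for 6 hours at 60 °C. Third, stack the four with their marks upward and put the bare sheet on top, keeping all the grain parallel.

Fourth, press at 180 °C for 20 minutes. Use 1.5 MPa for 5 minutes, 3.0 MPa for 10 minutes, 1.5 MPa for 2.5 minutes and finally 0.5 MPa for 2.5 minutes. This is harsher than usual and raises density by about a quarter. Dark brown bond lines are normal.

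Fifth, inspect for delamination and test dry shear. Expect nearly three times the EN 314-2 minimum of 1 N/mm², though wet strength is not established. If plies separate, look for a flipped sheet before altering anything.

Finally, check your own stock by pressing one-face and two-face panels identically. If you hope to coat both faces, include panels with the single dose split between them, to distinguish placement from quantity. Unless those panels show that two coated faces do equally well, pair one treated face with one untreated face throughout.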